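When does a promising start count as success? Fly larvae with weakened hormone synthesis can moult once when fed cholesterol, probably by using leftover enzyme activity. Scoring that as a cure wrongly blames their cholesterol supply. Following them further shows that they stall.

At nerve terminals, a fluorescence signal reports contact between two of the three proteins needed for transmitter release. It persists when the third is cut and release is blocked, probably because the pair still associates. In both cases, an undemanding milestone is reached while the real task fails.

**Exercise**

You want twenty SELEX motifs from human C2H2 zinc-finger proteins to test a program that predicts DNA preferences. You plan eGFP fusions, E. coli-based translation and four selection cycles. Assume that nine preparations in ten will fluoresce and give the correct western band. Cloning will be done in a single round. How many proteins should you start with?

**Solution**

The only rate supplied describes an intermediate stage. Losses after that stage are invisible to it, so any forecast built on it is optimistic. Making a full-length protein is like the first moult, and its glow is like the signal from the blocked terminal. Neither establishes the final ability, here selection of DNA. Dividing twenty by 0.9 suggests 23 proteins, which would leave you with about two motifs.

The rates you need cannot be deduced, and their cause is unknown. Expect motifs from about a tenth of proteins with bacterial translation, a sixth with human cell lysate, and a little over half with wheat germ extract. Switch to wheat germ before cloning. About 36 proteins would then give twenty motifs on average, but would often fall short, so start 45 to 50, especially as the rates are rough. Count a protein towards the target only when its motif is confirmed.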